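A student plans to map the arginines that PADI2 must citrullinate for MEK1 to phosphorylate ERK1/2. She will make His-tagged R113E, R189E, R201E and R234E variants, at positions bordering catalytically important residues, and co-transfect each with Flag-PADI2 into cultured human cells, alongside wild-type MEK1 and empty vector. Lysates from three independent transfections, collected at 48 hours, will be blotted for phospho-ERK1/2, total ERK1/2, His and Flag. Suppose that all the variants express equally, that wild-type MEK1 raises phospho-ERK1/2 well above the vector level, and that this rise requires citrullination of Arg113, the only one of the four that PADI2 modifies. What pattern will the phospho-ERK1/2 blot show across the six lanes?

If each substitution did nothing except remove a citrullination site, only R113E would lose activity. Replacing arginine with glutamate, however, reverses a charge, whereas citrullination only neutralises it. The question is whether MEK1 can tolerate that reversal at the other three positions, which were chosen for their closeness to important residues.

Arg189 is the arginine of the catalytic-loop HRD motif, directly beside the catalytic aspartate, Asp190. In kinases activated by phosphorylation, this arginine typically helps to organise the phosphorylated activation loop. A glutamate would repel those phosphates, so severe loss of activity is likely. Arg234 immediately follows the SPE motif that ends the activation segment, a region involved in positioning substrate, and substantial impairment is plausible there too. Arg201 lies further from the catalytic centre and has the best chance of tolerating the change. Equal His signals do not remove this concern, because inactive kinases often express normally.

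Arg113 itself neighbours Glu114 in helix αC. R113E should therefore fail under the stated assumption, but it might also have failed if citrullination were irrelevant.

The likeliest blot shows basal phospho-ERK1/2 with vector, from endogenous MEK, a strong band with wild type, and roughly basal signal with both R113E and R189E. R234E will probably be reduced as well, while R201E is the most likely to resemble wild type, although those two need testing. Total ERK1/2 should be even throughout. Several lanes will thus look like required citrullination sites when only one is, so the blot cannot provide the map. The student should identify modified residues by mass spectrometry, use gentler lysine substitutions, and compare each variant with active and catalytically dead PADI2. Assaying purified, RAF-activated variants with and without PADI2 treatment would help separate a damaged kinase from a lost response to citrullination.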